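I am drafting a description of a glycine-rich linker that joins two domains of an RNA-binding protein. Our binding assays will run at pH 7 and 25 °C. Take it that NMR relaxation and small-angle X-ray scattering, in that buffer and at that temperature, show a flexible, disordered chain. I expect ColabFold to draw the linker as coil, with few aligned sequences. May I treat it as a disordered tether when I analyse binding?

Yes, because your relaxation and scattering measurements establish disorder under the assay conditions, independently of any alignment.

A Jackhmmer rerun is called for when poorly covered coil is the only evidence. In glycine-rich silk repeats, the default search aligns almost nothing, and a deeper alignment turns the coil into a tentative fold. Such a low-confidence prediction would not outweigh your measurements.

Cite the NMR and scattering data, state their conditions, and use the model only as an illustration. Go ahead and analyse the linker as a disordered tether.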